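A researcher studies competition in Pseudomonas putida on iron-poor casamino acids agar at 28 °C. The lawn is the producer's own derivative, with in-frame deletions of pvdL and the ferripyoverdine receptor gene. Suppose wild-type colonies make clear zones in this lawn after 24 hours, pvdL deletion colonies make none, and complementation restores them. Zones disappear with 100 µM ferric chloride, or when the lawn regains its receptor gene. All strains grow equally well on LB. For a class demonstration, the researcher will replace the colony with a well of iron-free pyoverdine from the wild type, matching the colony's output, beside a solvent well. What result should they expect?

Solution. Start with what produces the original zone. Its loss on deleting pvdL and return on complementation tie it to pyoverdine synthesis. Rescue by added iron or by the receptor shows that the lawn starves because its iron is held in a complex it cannot import. The remaining question is whether the molecule alone can do what a living colony does.

A colony also consumes iron and releases other products, which a well cannot. However, a separate antibiotic should not be neutralised by restoring a ferripyoverdine receptor, and general nutrient depletion should also occur around pvdL mutant colonies. Iron uptake by the producer may deepen the shortage, but bound iron is already unavailable to this lawn, whether or not anything removes it.

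Next, a colony secretes continuously, whereas a single dose spreads and becomes diluted overnight. This could alter the diameter or soften the edge. Yet the amount matches the colony's output, it is supplied iron-free with its full binding capacity, and it arrives while the lawn is still sparse. The ferric complex is extremely tight and should persist for a day at 28 °C, so captured iron stays captured. Growth on amino acids tends to make the agar alkaline, which rules against release by acidification.

Last, consider whether the lawn could recover before the plate is read. Starved cells will induce other uptake systems, but receptors for foreign siderophores help little when none is supplied. Deleted genes will not revert, and rare suppressors would give isolated colonies. Above all, this lawn had the same 24 hours to escape around the wild type and failed.

The researcher should expect a clear zone of inhibited growth around the pyoverdine well after about 24 hours, with lawn growing right up to the solvent well. This is very likely, although the zone need not be exactly as wide as the colony's. The class will be seeing cells that failed to multiply for lack of accessible iron.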